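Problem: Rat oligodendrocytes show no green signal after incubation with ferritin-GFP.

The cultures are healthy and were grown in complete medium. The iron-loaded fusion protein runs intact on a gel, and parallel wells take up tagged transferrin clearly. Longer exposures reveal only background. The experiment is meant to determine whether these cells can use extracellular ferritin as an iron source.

Possible cause: Signal comes from tags, and ferritin can carry hundreds to a thousand times fewer per iron atom than transferrin. The tag might also impede binding. Dark cells may therefore still use ferritin.

Remedy: Deplete iron with a chelator, wash it out, and confirm that endocytosis still works. In serum-free, transferrin-free medium, supply untagged loaded ferritin, iron-free ferritin, heat-denatured loaded ferritin, matched free iron, or buffer. Measure transferrin receptor mRNA, which falls as iron arrives. Strongest recovery with intact loaded ferritin supports delivery, without proving uptake by well-fed cells.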